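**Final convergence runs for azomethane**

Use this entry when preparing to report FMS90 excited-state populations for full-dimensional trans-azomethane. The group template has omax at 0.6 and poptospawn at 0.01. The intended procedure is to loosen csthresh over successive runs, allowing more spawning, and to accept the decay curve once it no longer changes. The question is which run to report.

1. **Lower csthresh as planned, reusing the initial conditions.** Azomethane populations converge as this threshold falls.
2. **Leave the other template values alone.** Loosening a threshold can backfire with omax, which sets both a minimum parent overlap and a maximum overlap with existing functions. This scan changes only csthresh, which has no opposing role, and omax already sits where azomethane is insensitive to it.
3. **Report the curve once further lowering leaves it unchanged.** That plateau is the ordinary evidence of convergence, and you can accept it here.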